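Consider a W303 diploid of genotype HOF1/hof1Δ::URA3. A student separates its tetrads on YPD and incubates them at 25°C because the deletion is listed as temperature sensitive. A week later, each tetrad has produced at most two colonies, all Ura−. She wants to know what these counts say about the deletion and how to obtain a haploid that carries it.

Meiosis supplies 2N mutant and 2N wild-type spores from N tetrads. Let their probabilities of forming colonies be p and q. The expected counts are 2Np and 2Nq, so

R = mutant colonies / wild-type colonies ≈ p/q.

Both probabilities depend on medium as well as temperature. Her R of zero therefore describes only YPD at 25°C and cannot establish that HOF1 is essential. More tetrads will not help while p remains zero. Further cooling rescues only some W303 hof1Δ spores, whereas synthetic glucose medium lets most grow at 25°C.

It follows that she should change the medium. She should dissect directly onto plates containing, per litre, 6.7 g yeast nitrogen base with ammonium sulfate, 20 g glucose, 20 g agar and complete supplements, including adenine, tryptophan, leucine, histidine and uracil. Omitting uracil would make q zero and remove her control.

After roughly four to seven days at 25°C, R should approach one, counting small colonies. Rich medium also harms established mutants, so patching, scoring and stock cultures must stay on synthetic medium. The mechanism is unknown, and other backgrounds need their own measurement of R.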